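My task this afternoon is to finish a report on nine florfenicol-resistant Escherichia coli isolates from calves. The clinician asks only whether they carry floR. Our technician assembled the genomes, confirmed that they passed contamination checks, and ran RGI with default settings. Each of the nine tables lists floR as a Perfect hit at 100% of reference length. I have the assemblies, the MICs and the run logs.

I should report floR as present in all nine, using the output I already have.

Default RGI output becomes a problem when I want to interpret a missing gene. A variant with a few substitutions can fall below a tight bitscore cutoff, receive a Loose label and drop out of the table. Had any isolate lacked a floR entry, I would have included Loose hits, assessed identity and coverage, and consulted ResFinder before saying anything about it.

Here, every isolate has a Perfect hit, meaning that its predicted protein matches the reference exactly along its whole length. There is no negative call for the cutoff to have caused. Revealing weaker hits could not raise the count or change the clinician's answer, so I have no reason to rerun anything.

I'll copy the RGI and CARD versions from the logs, list each call beside its MIC, and state that floR carriage is consistent with the measured resistance. Then the report can go out.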